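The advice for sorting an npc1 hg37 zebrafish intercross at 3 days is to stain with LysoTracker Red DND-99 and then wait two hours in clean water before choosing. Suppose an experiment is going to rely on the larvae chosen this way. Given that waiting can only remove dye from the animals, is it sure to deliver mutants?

Yes, nearly all the larvae you keep will be mutants, although the fraction of mutants left behind is unknown.

Start with the cross, which makes one larva in four homozygous. LysoTracker collects in acidic organelles, which every larva has, so all of them stain, and mutants begin only slightly brighter. An immediate sort therefore works poorly.

Now write the later signal as the amount loaded multiplied by the fraction retained. Selection becomes easy once that product looks dim in siblings and still looks bright in mutants. In the olfactory placodes, this is the case after 2 hours.

Which factor is responsible is unsettled. NPC1 loss traps cholesterol in late endosomes and lysosomes, and an enlarged compartment may retain dye longer. Alternatively, mutants may load more and fade at the same rate, making the best interval depend on dose and microscope settings. Either route supports the same sort.

Stain at 1:1000 for 1 hour in darkness, rinse three times, wait 2 hours in dye-free egg water, and keep the larvae with strongly red placodes.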